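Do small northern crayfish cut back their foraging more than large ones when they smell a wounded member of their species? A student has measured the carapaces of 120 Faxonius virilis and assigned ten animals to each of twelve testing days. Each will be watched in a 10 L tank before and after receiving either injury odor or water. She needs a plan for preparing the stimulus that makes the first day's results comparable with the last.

Start with what produces a score:

Response = subject effect + day effect + cue effect + noise.

The cue effect depends on donor, dose and storage. Because the odor is reported to fade within hours, a new donor each morning looks sensible. However, donor and day then change together, and no analysis can separate them. Holding the donor contribution constant requires one shared batch.

That batch must last, and promptly frozen wound rinse remains active for about a month. Three donors can therefore replace twelve. Include both sexes, chill them for ten minutes, and kill them by splitting the midline, avoiding chemical anesthetics. Section both claw palms and three abdominal joints. Five cuts expose ten faces, and rinsing each with 10 mL of water yields 100 mL per animal. Filter, combine and immediately freeze at −20°C as fifteen 20 mL aliquots, three of them spares.

The batch must also stretch far enough:

Exposure = donors per liter of working solution × dose volume ÷ tank volume.

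Undiluted rinse gives 10 × 0.020 ÷ 10 = 0.02 donors per liter. Expect a full response down to about a hundredth of that, and none at a thousandth. Tenfold dilution thus leaves a margin and supplies 150 doses. Thaw one aliquot daily, bring it to 200 mL, and deliver 20 mL within about 5 cm of each cue animal. Discard the remainder after about 3.5 hours.

Finally, slowing requires initial movement. Give food odor before both five-minute periods, require at least 30 seconds of baseline movement, and calculate (after − before)/before from time moving.

This argument assumes stable potency, yet laboratories disagree about freezing, and saturation can mask partial loss. Confirm that thawed cue gives more negative scores than water, and keep checking across all twelve days. Refreezing and longer storage remain untested.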